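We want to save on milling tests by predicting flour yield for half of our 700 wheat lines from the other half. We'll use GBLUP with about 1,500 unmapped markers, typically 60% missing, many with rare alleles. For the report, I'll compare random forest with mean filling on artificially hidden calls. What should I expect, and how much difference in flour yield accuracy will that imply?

You're hoping to read the quality of a combined estimate from the quality of its ingredients. Those can diverge widely. When very many noisy ingredients each lean slightly toward the truth, their combination may lean toward it strongly, though that explanation remains tentative for imputation.

Sparse calls and rare alleles should give you low recovery, perhaps a median R² close to zero, so the forest will seem hardly better than means. GBLUP, however, works from kinship summed over every marker. Translating the recovery score directly could lead you to report no benefit and accept needlessly weak substitutes for your milling tests.

Expect poor R², then, without taking it to mean that imputation is useless. Experience in cereals is that the predictive advantage grows as missingness becomes heavy, even while recovery deteriorates. Its size in your wheat can't be forecast, and could be nil. Measure it by filling all 700 lines in one run, with no milling data and no rounding. Split the 350 milled lines into folds repeatedly, give both methods exactly the same splits, and adopt the one with the higher correlation between predicted and measured flour yield.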